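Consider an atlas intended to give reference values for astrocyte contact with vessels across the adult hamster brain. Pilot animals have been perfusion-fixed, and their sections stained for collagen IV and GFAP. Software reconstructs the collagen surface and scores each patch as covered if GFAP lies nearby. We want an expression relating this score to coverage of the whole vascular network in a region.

A patch enters the score only if it stains. Let f be the fraction of surface missed, M its coverage, and V the coverage of the visible remainder. Adding the covered areas gives true coverage:

T = (1 − f)V + fM.

The software reports V, so its shortfall is T − V = f(M − V).

Missing surface is thus harmless only when it is covered like the rest. In perfusion-fixed rat brain, GFAP-rich segments often lack collagen IV staining even after pepsin, making M exceed V. That evidence is qualitative, and hamsters need their own check. Hypothetically, f = 0.25, M = 80% and V = 32% give T = 44%.

Collagen alone supplies neither f nor M, and patching with GFAP is circular. An independent vessel label is therefore required. Verify that it is continuous and preserves GFAP: in mice, tomato lectin can leave vessels unlabeled, while fluorescent gelatin can shrink GFAP-positive area. Using one fixed contact distance, measure T on the entire independent surface and V on its collagen-positive portion. Their difference estimates each region's bias.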